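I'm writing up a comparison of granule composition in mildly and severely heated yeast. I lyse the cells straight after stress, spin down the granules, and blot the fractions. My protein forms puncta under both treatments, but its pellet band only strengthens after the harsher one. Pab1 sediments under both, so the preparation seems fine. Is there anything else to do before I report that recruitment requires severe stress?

Yes, test whether lysis is undoing the recruitment. Mild-stress assemblies can lose your protein while Pab1 still sediments. Repeat the experiment, dividing every culture, unstressed included, when stress ends. Process half natively. Hold half in 1% formaldehyde on ice for an hour, quench with 0.1 M glycine, wash and fractionate. Reverse the crosslinks in sample buffer (95°C, 20 minutes). Compare pellet-to-supernatant ratios with matching unstressed controls. Enrichment seen only after fixation suggests fragile recruitment. This recipe has had little testing, so check that Pyk1 stays soluble and fix less if it doesn't.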